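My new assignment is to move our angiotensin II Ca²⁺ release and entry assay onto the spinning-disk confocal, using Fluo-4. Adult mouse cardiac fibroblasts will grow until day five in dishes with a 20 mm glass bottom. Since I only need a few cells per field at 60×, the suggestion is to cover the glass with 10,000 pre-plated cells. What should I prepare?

Covering that glass gives only about 30 cells/mm². Whatever microscope I use, fibroblasts this sparse become myofibroblast-like by about day five, with weaker release and possibly no detectable entry. I want more than roughly 300 cells/mm² locally.

I will place the 10,000 cells on dry glass in 10 µL, no more than 6 mm across, keep the dish humidified for one to two hours, and then gently add 2 mL of medium. I will image inside the patch. The target is provisional, so I will confirm entry in controls first.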